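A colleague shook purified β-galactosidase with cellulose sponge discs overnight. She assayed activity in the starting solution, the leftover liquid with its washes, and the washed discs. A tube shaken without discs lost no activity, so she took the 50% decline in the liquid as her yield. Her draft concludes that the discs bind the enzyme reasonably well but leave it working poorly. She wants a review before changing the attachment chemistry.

The conclusion needs a protein balance first. Shaken discs can inactivate enzyme that never attaches, and a tube without discs cannot test for that. Her calculation treats any such loss as bound enzyme that performs badly. The real yield could be about half her figure and the effectiveness about double, although evidence for errors that large comes from few systems.

She should measure total protein in the starting solution (P₀) and the leftover liquid plus washes (P₁), using buffer shaken with discs as the blank. She should also rule out precipitate, which would pass for bound protein.

Yield is then (P₀ − P₁)/P₀. Effectiveness is the discs' total activity, assayed under the same conditions as the solutions, divided by the product of P₀ − P₁ and the starting units per milligram.

To see whether inactivation occurred, she can compare units per milligram in the liquid before and after loading. A fall beyond replicate error indicates that it did. The chemistry decision should wait, because her real difficulty may be low binding.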